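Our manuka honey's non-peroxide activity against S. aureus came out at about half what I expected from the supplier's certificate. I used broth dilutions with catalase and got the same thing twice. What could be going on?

My best bet is that you and the certificate are measuring different things. A non-peroxide activity (NPA) rating is a phenol equivalent from agar well diffusion, often now estimated from methylglyoxal (MGO) content. NPA 20 means that the honey performs like 20% phenol in that test, and it doesn't convert reliably to a broth MIC. A twofold gap is also only one well in a doubling series, and repeating the method would reproduce any bias. If your MIC is roughly 5 to 15% w/v, it's ordinary for active manuka.

Next, check what was certified, and that the batch number matches. A total activity or "active" rating can include peroxide, which your catalase removes. Then check your concentration units. Honey has a density of about 1.4 g/mL, so 10% v/v is about 14% w/v, and overlooking the dilution from adding an equal volume of inoculum gives exactly a twofold error.

Assay conditions come next. MGO reacts with peptides and thiols, so rich broth or dilutions left standing can reduce its activity, and a heavy inoculum raises the MIC. Use cation-adjusted Mueller-Hinton broth, weigh and dissolve the honey just before use, and confirm about 5 × 10^5 CFU/mL by plating. Catalase itself can partly weaken MGO's effect and make NPA read low, though it may not be enough to move an MIC, so use the least that clears a peroxide spike in your honey. Real deterioration is less likely unless the jar has been strongly heated or stored for years, since MGO often rises during early storage.

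To sort these out, run one plate with your honey, a fresh manuka of similar certified grade and artificial honey containing MGO to match that grade, each with and without freshly filtered catalase. Use 2% steps from 2 to 20% w/v, include uninoculated blanks, and read at 18 to 20 hours. If both manukas look equally weak, the explanation is your method or the conversion. If catalase weakens the MGO control as much as your honey, that shift can't be credited to the honey's peroxide. If yours alone falls behind with catalase, its rating probably included peroxide. If it's weaker both ways, suspect the jar.

In that last case, send a sample for MGO and HMF analysis before challenging the supplier. Low MGO would confirm the shortfall, and high HMF would point to heat or age.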